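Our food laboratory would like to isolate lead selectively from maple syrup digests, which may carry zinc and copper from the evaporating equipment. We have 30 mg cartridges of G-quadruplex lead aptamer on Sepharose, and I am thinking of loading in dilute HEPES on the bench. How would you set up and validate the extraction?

Drop the HEPES, in which even control DNA captures lead. Use only 5 mM MgCl₂, pH 6.0, which lowers background binding, conceivably by occupying nonspecific sites. Keep conditioning, sample and wash solutions at 4 °C, and wash with 1 mL five times. Switch to room temperature for three 250 µL elutions with 1 mM EDTA, pH 6.0, pausing seven minutes apiece. Your copper will come along. Test spiked and unspiked syrup digests on aptamer and control-DNA cartridges, and proceed if lead recovery is about 70–80%, with zinc and control lead below roughly 15%.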